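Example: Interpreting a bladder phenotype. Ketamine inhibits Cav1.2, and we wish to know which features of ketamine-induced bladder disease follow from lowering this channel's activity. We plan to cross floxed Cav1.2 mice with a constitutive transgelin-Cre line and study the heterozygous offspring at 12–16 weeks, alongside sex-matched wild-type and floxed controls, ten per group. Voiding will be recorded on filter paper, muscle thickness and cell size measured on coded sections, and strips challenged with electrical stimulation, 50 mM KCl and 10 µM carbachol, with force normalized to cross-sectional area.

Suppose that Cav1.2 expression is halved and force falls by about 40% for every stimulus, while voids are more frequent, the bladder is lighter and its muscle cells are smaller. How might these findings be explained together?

I'll start with what the three stimuli share. Field stimulation works through nerves, carbachol through muscarinic receptors, and 50 mM KCl bypasses both by depolarizing the muscle to roughly −25 mV. A similar loss with all three points to a common downstream step. Could spare channels or calcium stores absorb a halving of Cav1.2? Stores can support a transient lasting seconds, but mouse detrusor relies heavily on L-type entry both to contract and to refill them. Retaining 60% of the force with 50% of the channel is therefore reasonable. Less muscle alone wouldn't explain it, since force is already divided by area.

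I do wonder about development, because the allele is lost before birth and the tissue has three to four months to adjust. Compensation through other channels or greater calcium sensitivity would tend to restore force, making the 40% an underestimate. To mislead me, a separate developmental defect would have to cause most of the loss, yet the channel deficit is still present and is large enough to account for it. Reduced growth may well have begun early, but that would still be a consequence of lower Cav1.2 activity.

I also consider transgelin-Cre activity in blood vessels and the embryonic heart. One remaining allele should largely preserve circulation, and a modest pressure change is a poor explanation for weakness that persists in an oxygenated bath.

I read the findings as two effects of reduced calcium entry. Over seconds, less calmodulin-dependent myosin phosphorylation weakens every contraction. Over weeks, less calcium-dependent growth signalling yields smaller cells and a lighter bladder. A small, weak bladder holds less and may empty incompletely, so it voids more often without needing stronger contractions, and cystometry with residual volumes would apportion those two causes. Lower Cav1.2 activity is thus sufficient to produce these features, supporting its role in ketamine bladder disease without accounting for urothelial injury or inflammation.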